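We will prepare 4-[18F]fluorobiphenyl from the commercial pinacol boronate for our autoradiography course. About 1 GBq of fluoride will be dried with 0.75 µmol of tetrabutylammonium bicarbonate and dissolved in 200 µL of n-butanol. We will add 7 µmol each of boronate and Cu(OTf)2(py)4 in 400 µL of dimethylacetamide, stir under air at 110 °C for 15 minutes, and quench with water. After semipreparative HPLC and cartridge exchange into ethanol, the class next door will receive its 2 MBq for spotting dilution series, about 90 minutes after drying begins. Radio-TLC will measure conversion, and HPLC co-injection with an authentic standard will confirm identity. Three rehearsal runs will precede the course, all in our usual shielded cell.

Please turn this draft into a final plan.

The labelling chemistry looks sound. Excess base can suppress copper-mediated fluorination, but 0.75 µmol of bicarbonate is small beside 7 µmol of copper, and butanol, dimethylacetamide and air suit this reaction. Supply is comfortable as well: after 90 minutes, decay leaves about 570 MBq, so an overall recovery below one percent would cover the class. Some boronate will probably become biphenyl, which may elute near the product, but a nonradioactive impurity will not affect a spotted dilution series.

The more credible risk comes after delivery. 4-Fluorobiphenyl is a small, nonpolar molecule with appreciable vapour pressure, despite being a solid in bulk. At tracer level, each spot holds a minute amount spread over a large area, and some could leave with the ethanol or during exposure. That could give faint, haloed or nonlinear spots, contaminate the imaging screen and release activity into the classroom. How much escapes will depend on the support, and I would expect glass or paper to retain it less well than a reversed-phase layer. The same loss could make radio-TLC understate conversion, though that matters little with so much activity to spare. Rehearsals that end at the product vial could succeed three times without revealing the classroom problem.

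For the final plan, keep the synthesis, purification, identity check and 2 MBq delivery as drafted. Have the class spot onto C18 TLC plates in a fume hood and seal them in thin polyester film as soon as the ethanol has gone, without heating. Carry the rehearsals through this step, imaging the sealed series immediately and again after the length of the practical. Release the exercise for teaching once the spots stay sharp, scale with dilution and fade only as the 110-minute half-life predicts.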